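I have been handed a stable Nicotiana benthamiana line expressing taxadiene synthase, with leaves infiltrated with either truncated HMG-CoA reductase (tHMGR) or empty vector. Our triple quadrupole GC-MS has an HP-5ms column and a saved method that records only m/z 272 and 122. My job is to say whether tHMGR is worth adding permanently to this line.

I need wild-type plants given tHMGR, since every plant in this line makes the synthase. tHMGR raises a native compound eluting about 0.1 minute before taxadiene and sharing 272, 257, 122 and 107, so our saved method could report a gain that does not exist. I will acquire full scans and check the peak's front for that compound's extra ions, 218, 203, 175 and 147. If they appear, I will adjust the oven program until the compounds separate, then count only the taxadiene peak, which the infiltrated wild type must lack.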